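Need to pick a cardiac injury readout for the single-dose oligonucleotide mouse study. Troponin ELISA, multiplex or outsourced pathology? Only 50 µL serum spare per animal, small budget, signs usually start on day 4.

I'd use a high-sensitivity cardiac troponin I ELISA validated for mouse serum, and sample well before day 4. It's specific to heart muscle injury, affordable and feasible with 50 µL if you choose the kit carefully. Look for one needing no more than 20 µL of serum per well after any recommended dilution, so you can run duplicates. Many need more, so check before ordering. One plate holds about 38 animals in duplicate with standards and controls.

Troponin can be high while mice look healthy and normal once they're sick, despite persisting damage. With one sample per animal, bleed one group at about 24 h and another at 48 h, each with time-matched vehicle controls. If you can afford extra animals, add 6 to 8 h, then day 4. The window varies between labs and may be later for an oligonucleotide, so check it with a small pilot through day 4. Six to eight per group is a reasonable start, and any animal reaching a humane endpoint should be sampled then. A negative result applies only to the times sampled.

Use the saphenous vein for survival bleeds or the vena cava at termination, since cardiac puncture can raise troponin by itself. Note any hemolysis and freeze single-use aliquots at −80 °C. Try the kit on a known positive serum first, as you won't have enough sample for a repeat.

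Whatever you choose, fix every heart in 10% neutral buffered formalin for 24 to 48 hours, then transfer to 70% ethanol, saving a small fresh piece in glutaraldehyde for possible electron microscopy. That costs little and leaves pathology open. Keep liver and kidney too, because they are common targets of oligonucleotide toxicity and could be the real reason for illness on day 4.

Outsourced pathology is the better first choice if you can't find a low-volume kit or need to know the type of lesion. Sending only vehicle and top-dose hearts for H&E keeps the cost down. Injured mouse hearts can look normal on H&E, though, so don't count on it to rescue a mistimed bleed or let it overrule raised troponin. Multiplex earns its price only if you also need skeletal muscle or inflammatory markers from the same sample and already have access to the reader.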